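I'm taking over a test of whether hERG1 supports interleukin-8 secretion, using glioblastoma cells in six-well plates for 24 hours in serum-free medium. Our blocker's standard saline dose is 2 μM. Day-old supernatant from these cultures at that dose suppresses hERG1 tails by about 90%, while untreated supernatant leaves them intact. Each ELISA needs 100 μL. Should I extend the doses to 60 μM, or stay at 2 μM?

The dose originated in a simple salt solution and has to work in something more complicated. That can cost a drug much of its activity, possibly through binding or degradation, and serum needn't be present. If it happened here, I could mistake poor block for a dispensable current.

But that would require the drug in the wells to be weak, and the supernatant shows otherwise. It has spent the full period in our medium, with our cells, and still blocks strongly. The untreated supernatant rules out the medium itself as the source of block.

Going to 60 μM would add little inhibition and invite effects on related channels. I'll stay at 2 μM with our normal controls, and count unchanged secretion as evidence against a role for the current.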